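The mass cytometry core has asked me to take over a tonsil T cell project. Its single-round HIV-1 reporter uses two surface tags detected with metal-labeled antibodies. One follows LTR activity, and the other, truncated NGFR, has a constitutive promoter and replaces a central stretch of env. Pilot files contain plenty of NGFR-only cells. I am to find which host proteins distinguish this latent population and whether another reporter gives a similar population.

Metal labels leave the underlying biology unchanged. Sitting between the tat/rev coding exons, the NGFR cassette may suppress both products, so I could be profiling artificial latency. I want it relocated beyond the second exons, even though Nef goes.

Experience elsewhere is inconsistent, so I will verify spliced tat/rev levels in both layouts against the cassette-free parent.

More inoculum also means proportionally fewer silent cells. I will barcode several doses per reporter and compare NGFR-only cells as a share of all NGFR-positive cells at matching overall transduction.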